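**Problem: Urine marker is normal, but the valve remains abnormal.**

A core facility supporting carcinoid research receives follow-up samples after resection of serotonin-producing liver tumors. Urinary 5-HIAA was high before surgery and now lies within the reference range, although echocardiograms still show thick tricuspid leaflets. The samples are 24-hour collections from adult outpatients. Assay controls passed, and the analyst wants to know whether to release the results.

**Background:** Unremarkable 5-HIAA beside diseased valves can mislead in mice with serotonin-producing liver tumors, perhaps because mice can also dispose of serotonin by glucuronidation. For those animals, measure serotonin in 24-hour urine and compare ln(serotonin/creatinine) with shams. Not every laboratory sees this pattern, so verify it with both assays when handling mouse samples.

**Assessment:** These collections came from patients. Humans convert most serotonin to 5-HIAA, which remains the standard marker. The likely explanation is that surgery reduced secretion. Established valve fibrosis usually persists after hormone levels fall, so the scans do not contradict the chemistry.

**Action:**

1. Confirm that each collection was complete and properly preserved, using its recorded duration, volume and creatinine.
2. Review the medication list for known interferences.
3. Multiply 5-HIAA concentration by the 24-hour volume to obtain daily excretion.
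4. Release the result with the reference interval and preoperative value.

There is no reason to switch analytes. Routine 5-HIAA monitoring and cardiac follow-up should continue.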